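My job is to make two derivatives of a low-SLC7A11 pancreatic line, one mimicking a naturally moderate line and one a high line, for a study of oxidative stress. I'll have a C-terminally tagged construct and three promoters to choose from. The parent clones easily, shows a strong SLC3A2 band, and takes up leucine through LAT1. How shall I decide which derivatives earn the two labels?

I'll be sending a newcomer after something that the residents already use. If there isn't enough to go round, only part of what I add will do anything.

That reminds me of labelling DNA breaks with fluorescent nucleotides. Some ends stay dark despite the dye being there, probably because ordinary nucleotides in the mix beat it to the labelling enzyme.

For me, the contested item is SLC3A2, which both LAT1 and SLC7A11 need for the trip to the surface. Its strong band doesn't tell me how much is spare. If I assigned labels by SLC7A11 blot, both derivatives would be likely to fall short, and I could attribute moderate behaviour to high activity.

Competition is only the probable cause, and the tag might contribute. Either way, transgenic SLC7A11 tends to buy less uptake per unit of protein, even at moderate levels, so uptake will decide the labels. I'll use all three promoters and retain clones well above each reference band. I'll assay them unstressed, with the parent and both references, using [14C]cystine at 5 µM cystine and checking linearity and erastin sensitivity. Then I'll match fold uptake per cell over the parent, expecting each chosen clone to outshine its reference on the blot.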